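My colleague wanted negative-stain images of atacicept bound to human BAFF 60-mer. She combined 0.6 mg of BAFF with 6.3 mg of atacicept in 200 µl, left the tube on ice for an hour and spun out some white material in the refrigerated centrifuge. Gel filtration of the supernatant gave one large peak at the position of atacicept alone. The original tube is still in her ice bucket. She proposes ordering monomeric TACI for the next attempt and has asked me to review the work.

Take the original tube off the ice, add room-temperature buffer to the white pellet and mix gently. That pellet probably contains almost all the complex. BAFF 60-mer with excess atacicept comes out of solution in the cold and returns as intact, coated particles on warming. The routine spin would have removed it, leaving only spare receptor for the column. Although the solid resembles a permanently crosslinked network, its appearance does not justify a new construct.

Her proportions were sound. The target is about 2.5 receptor dimers per BAFF subunit, or 10–11 mg of atacicept per mg of BAFF, at final concentrations near 30 and 3 mg/ml. Her hour on ice and cold spin have even removed much of the free receptor. I recommend continuing as follows.

1. Use 20 mM HEPES pH 8.2, 130 mM NaCl to dissolve the pellet. Chill and rewarm a small portion to confirm that the cloudiness comes and goes.
2. Check any remaining supernatant for BAFF before throwing it away, as precipitation may be incomplete, particularly in dilute mixtures.
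3. If the dissolved sample needs clarifying, spin it at room temperature.
4. Bring the column, running buffer and fraction collector to room temperature, since cooling could precipitate the complex again. Run a 24 ml Superdex 200 Increase at 0.6 ml/min and collect the peak ahead of free atacicept.
5. Leave the fractions on the bench and verify both proteins by SDS-PAGE.
6. Dilute to about 20 µg/ml and stain with 2% uranyl formate, making a BAFF-only grid alongside.

An early peak could still contain aggregates, so the images must decide. She should look for separate particles about 340 Å wide, compared with about 220 Å for bare BAFF.

Experience with this purification is limited, and its mechanism and yield are unknown. If her sample stays cloudy when warm, dilution, a larger receptor excess or monomeric TACI would then be sensible.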